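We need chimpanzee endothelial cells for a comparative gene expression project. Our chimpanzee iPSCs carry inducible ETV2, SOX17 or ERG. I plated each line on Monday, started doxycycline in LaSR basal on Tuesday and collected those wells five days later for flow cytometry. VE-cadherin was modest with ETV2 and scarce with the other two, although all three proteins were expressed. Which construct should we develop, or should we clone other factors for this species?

Percentages like these arise from a factor acting within a particular medium and culture history, so a weak result may reflect any of the three. In human cells, ETV2 can convert about a third of a culture in LaSR basal yet nearly all of it in plain DMEM/F12. SOX17 can look almost inactive until a sparse passage brings it close to half. That passage effect rests largely on one human line, and you will need to check both effects in chimpanzee cells.

Start each construct at about 10% confluence in LaSR basal, mTeSR and plain DMEM/F12, with identical growth factor additions. On day 2, lift one set with Accutase and seed 18,000 cells/cm² onto laminin-511 fragment with 5 µM Y-27632 and doxycycline. Leave a matching set in place, and include uninduced controls. Give both sets three days of induction, then read VE-cadherin, CD34 and CD31 individually on day 5.

Choose among the constructs using each one's best condition, counting converted cells as well as percentages. Turn to new factors if these stay weak across media, densities and longer inductions.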